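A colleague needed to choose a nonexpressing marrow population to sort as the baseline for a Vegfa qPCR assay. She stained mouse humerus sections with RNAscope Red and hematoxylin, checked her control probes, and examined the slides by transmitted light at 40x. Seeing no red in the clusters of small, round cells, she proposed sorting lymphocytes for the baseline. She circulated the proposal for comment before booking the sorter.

The proposal rests on a negative call in the cells where transmitted light is least dependable. Their closely packed, dark nuclei can obscure the chromogen. Good controls do not settle this, because an abundant control transcript can be visible where a sparse target is hidden. If these cells express Vegfa, the assay would treat real expression as background.

She should put the same slides under a TRITC/Cy3 filter, where the red product fluoresces. After overlaying matched views, she can trace cells from brightfield and tally their fluorescent dots, setting aside border dots and any glow that is diffuse or also green. The negative-probe slide, captured at identical settings, should supply cutoffs that exclude over 99% of its cells. Only cells that stay below these, with RNA preservation confirmed, are baseline candidates.

Support for this concern is qualitative and comes from another transcript. She can check it here by dividing the small cells positive only by fluorescence by all small cells positive by fluorescence. She will also need lineage markers before calling them lymphocytes. The sort should wait.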